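Whatever your control does by itself gets deducted from your result. In rats, injected vancomycin is meant to spare the gut bacteria that oral dosing disturbs. Yet repeated abdominal injections lower bacteria-related metabolites too, possibly because drug arrives through bile. Subtract that group and you can underestimate the microbial effect.

Or take a light-activated disinfectant coating. Bare rough plastic, the obvious blank, can remove many bacteria from water, probably by adhesion, while coated plastic in darkness removes few. Subtracting the blank undersells the coating. Both controls push in the treatment's direction.

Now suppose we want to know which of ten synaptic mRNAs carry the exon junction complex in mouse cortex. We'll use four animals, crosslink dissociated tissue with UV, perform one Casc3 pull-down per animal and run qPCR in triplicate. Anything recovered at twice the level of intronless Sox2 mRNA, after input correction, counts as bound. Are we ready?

Sox2 is our injected rat, our bare plastic: we trust it to do nothing, and whatever it does raises the bar. If it binds Casc3, modestly bound messages will miss our cutoff.

In human cells, Casc3 and eIF4A3 do crosslink to intronless mRNAs above control levels. Some look negative in other labs, and for mouse cortex this is only grounds for checking. So add a pull-down with equal matched IgG to every lysate, and judge each amplicon's percent input against its own IgG value. Keep Sox2 as a test transcript. To qualify as a negative, it should match IgG and be unmoved by confirmed Casc3 depletion.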